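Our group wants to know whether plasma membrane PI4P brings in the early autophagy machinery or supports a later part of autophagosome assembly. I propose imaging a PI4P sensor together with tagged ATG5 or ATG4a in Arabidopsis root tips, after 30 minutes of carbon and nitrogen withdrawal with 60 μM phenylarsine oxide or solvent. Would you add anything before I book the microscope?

Book the ultracentrifuge too. This treatment leaves both ATG reporters looking cytosolic, although a share of each still comes down with crude membranes. Whatever your sensor does, vanishing spots cannot decide between your two models.

Harvest extra roots treated exactly like the imaged ones, plus unstarved sets with drug and with solvent. Remove debris with two rounds of 1,600 × g for 15 minutes. Spin each extract at 137,000 × g for 20 minutes, half as it is and half with 1% Triton X-100. Immunoblot extracts, supernatants and pellets for your reporters, using UGPase to track soluble protein and PIP2;7 to track membranes and confirm their solubilization.

A retained band that needs starvation and yields to detergent indicates binding to some membrane, not necessarily the plasma membrane. Otherwise, do not cite it in favor of recruitment. Check ATG8 lipidation in 30-minute pellets too, using a 13% gel, 6 M urea and an atg5 null control.

Where puncta drop and the band persists, present both with the lipidation blot and keep both models in play.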